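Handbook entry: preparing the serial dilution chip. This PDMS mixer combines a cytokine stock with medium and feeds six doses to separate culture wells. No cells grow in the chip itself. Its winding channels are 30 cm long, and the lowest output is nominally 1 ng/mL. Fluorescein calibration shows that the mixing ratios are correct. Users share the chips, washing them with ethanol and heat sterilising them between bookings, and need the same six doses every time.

1. Complete plasma bonding first, so that the coating cannot interfere with sealing.
2. In a fume hood, dissolve 71 mg of the phosphorylcholine (MPC) copolymer Lipidure-CM5206 in 1 mL absolute ethanol plus 9 mL chloroform, giving 0.5 wt%. This coating limits cytokine adsorption, which fluorescein calibration cannot reveal. **The solvent matters most.** Walls coated from pure ethanol can bind protein much like bare PDMS. Chloroform swells PDMS, probably letting chains enter and become trapped.
3. Fill and drain using glass and PTFE, because chloroform attacks polystyrene and acrylic. Try a brief contact on a spare chip first, watching for distortion or delamination.
4. Dry until the dimensions recover and the mass is steady, because leftover chloroform harms downstream cells.
5. Sterilise and rinse with buffer. Blocking withstands several ethanol washes and heat cycles, so chips can be reused.
6. Divide the measured cytokine concentration at each outlet by its nominal value, and repeat after cleaning. The evidence is limited to labelled albumin, so your protein needs its own check.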